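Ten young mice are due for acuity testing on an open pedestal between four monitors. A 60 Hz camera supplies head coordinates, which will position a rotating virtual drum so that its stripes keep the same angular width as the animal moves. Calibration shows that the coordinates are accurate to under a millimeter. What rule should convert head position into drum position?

Setting center c equal to head position p turns every jerk into sudden stripe expansion. That can resemble looming, provoking another jerk and another shift. Breaking this loop requires slow correction, however accurate the tracker.

With c[t] = (p[t] + ... + p[t−N+1])/N, a jump J becomes N steps of J/N. Start at N = 40, about 0.7 seconds, filtering only the center. Support for this setting is informal, so watch live mice, increase N until alternating jerks and shifts disappear, and then hold it constant for all animals.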